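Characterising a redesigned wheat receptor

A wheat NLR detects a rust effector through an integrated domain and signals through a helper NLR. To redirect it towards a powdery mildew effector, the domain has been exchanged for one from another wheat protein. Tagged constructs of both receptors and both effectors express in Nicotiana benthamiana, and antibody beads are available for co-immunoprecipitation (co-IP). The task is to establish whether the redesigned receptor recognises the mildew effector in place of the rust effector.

Include a receptor lacking the integrated domain in the first experiment, and judge the switch by activation. Co-IP reports association with any part of a bait, including contacts bridged by other proteins. Because the chimera retains most of its parent, it may recover the rust effector even after a successful switch.

1. Build the deletion by joining the regions that flank the integrated domain. Keep the same tag.
2. Balance effector accumulation on pilot input blots. An abundant effector may need tenfold less Agrobacterium, such as an OD600 of 0.06 instead of 0.6. Association can survive dilution, so the deletion remains necessary.
3. Immunoprecipitate the wild-type, chimeric and deleted receptors with each effector, side by side. Confirm that all three baits are recovered.
4. Include a stable control protein shown not to bind in vitro. An interface mutant needs checking first, because large interfaces can tolerate several substitutions. This control tests stickiness but cannot locate an association.
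5. Measure each effector's binding to the purified replacement domain by calorimetry or analytical gel filtration.
6. Score cell death separately with the helper, including no-effector and no-helper controls. If the chimera is autoactive, try another helper allele.
7. Read the assays together. A rust effector band that survives deletion, without domain binding or cell death, indicates unproductive association elsewhere. A mildew effector band gained with the new domain, together with binding and cell death, supports engineered recognition.

Evidence for such residual association is qualitative and limited to a couple of transiently expressed rice receptors. Its strength, site and directness are unresolved, and a weak contribution from the replacement domain remains possible. It does not affect every effector, so let the deletion lanes show whether it applies to yours.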